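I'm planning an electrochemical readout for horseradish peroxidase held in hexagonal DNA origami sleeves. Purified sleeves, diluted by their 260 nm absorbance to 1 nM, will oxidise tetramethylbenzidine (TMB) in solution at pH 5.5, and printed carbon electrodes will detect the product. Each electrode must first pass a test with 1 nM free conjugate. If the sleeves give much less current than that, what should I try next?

Bad electrodes would be the usual suspect, but your acceptance test screens those out. Look instead at the assumption that equal numbers of loaded particles and bare catalysts do equal work. Particle counts include unfilled ones, and a shell may change what reaches the catalyst. Your sleeves may simply make less product, in which case you could spend weeks tuning a sound detector.

Open tubes at pH 5 can be roughly five times less active per origami with o-phenylenediamine, and poorer still with TMB, perhaps partly because DNA's hydration layer excludes hydrophobic substrates. Their occupancy is unknown. The picture across labs is mixed, though, as well-loaded closed cages can boost ABTS turnover 9–10-fold at pH 7.5. Which difference matters is untested, so your sleeves need their own measurement.

Make a titration your next experiment, spanning 0.1 to 40 nM sleeves. Keep pH, salts and solvent identical to the free reference, and supplement that reference with sleeves that cannot bind enzyme. Put captureless sleeves through loading and purification too, since a trace of stray enzyme could dominate a weak signal. Across independent loadings, compare the initial rise in blank-corrected current per mole. If sleeves prove a tenth as active, for example, work at 10 nM.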